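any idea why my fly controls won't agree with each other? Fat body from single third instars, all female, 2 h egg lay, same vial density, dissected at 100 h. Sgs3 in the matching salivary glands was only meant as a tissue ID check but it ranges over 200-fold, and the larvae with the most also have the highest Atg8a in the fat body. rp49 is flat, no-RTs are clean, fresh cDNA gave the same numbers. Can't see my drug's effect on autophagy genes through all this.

Your larvae almost certainly differ in developmental stage. Sgs3 switches on in mid third instar, and ecdysone also drives fat body autophagy, so at 100 h your controls straddle that transition.

1. For existing data, plot Atg8a against log Sgs3 by treatment and fit Sgs3 as a covariate. Check first whether the drug shifts Sgs3, since a developmental delay could masquerade as reduced autophagy.
2. Next time, resynchronise at the L2 to L3 moult in 2 h windows and dissect feeding larvae 12 to 18 h later, before developmental autophagy starts. Keep Sgs3 as your staging check, with a preset exclusion threshold.
3. If you need late larvae, stage by gut clearance on 0.05% bromophenol blue food, or use white prepupae.

Dissect straight off the food, because starvation also induces Atg8a.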